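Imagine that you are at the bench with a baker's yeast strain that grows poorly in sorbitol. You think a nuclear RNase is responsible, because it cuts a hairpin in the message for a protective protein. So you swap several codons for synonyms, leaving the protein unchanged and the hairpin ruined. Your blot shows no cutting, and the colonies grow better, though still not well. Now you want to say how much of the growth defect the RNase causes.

Before you answer, ask what else can read the bases you put in. The spliceosome can. If you have written a new 3′ splice site, and a usable 5′ site lies upstream, even hidden in coding sequence, splicing can send your message to destruction. You have closed one exit and opened another, so the RNase gets too little credit.

Begin by looking through the edited region for a pyrimidine, then adenine, then guanine, particularly after a run of pyrimidines. Next, break the hairpin a second way, by removing a few codons from its tip in frame. Make sure that cutting stops and the protein still works.

Does the deletion grow better? Then knock out the 5′ site in your recoded strain and in the parent. If the recoded strain catches up while the parent barely changes, splicing probably took your missing rescue. Sequence RT-PCR products to find the junction, and measure growth rates using the allele without it.

We do not know how common this is. If your alleles agree and no new junction appears, use either.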